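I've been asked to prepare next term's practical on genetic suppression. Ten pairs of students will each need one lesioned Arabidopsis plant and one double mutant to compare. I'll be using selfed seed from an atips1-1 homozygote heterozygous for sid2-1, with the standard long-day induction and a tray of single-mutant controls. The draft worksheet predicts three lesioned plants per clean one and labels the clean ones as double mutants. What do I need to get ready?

I need to reverse that ratio. Although sid2-1 is normally recessive, one copy prevents visible lesions in atips1-1, so only a quarter will be lesioned. For ten with about 97.5% confidence, I need Np − 2√(Np(1−p)) ≥ 10, which at p = 0.25 means about 72 plants, plus spare seed for germination losses.

The labels need changing too, since two thirds of the clean plants will be heterozygous. I'll correct the worksheet, genotype clean plants by PCR before class and hand out only confirmed homozygotes as double mutants.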